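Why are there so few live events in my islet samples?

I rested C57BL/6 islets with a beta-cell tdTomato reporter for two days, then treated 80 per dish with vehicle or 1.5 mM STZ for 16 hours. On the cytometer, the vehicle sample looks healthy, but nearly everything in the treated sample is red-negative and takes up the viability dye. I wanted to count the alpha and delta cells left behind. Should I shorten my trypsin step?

Best answer: Lower the STZ first. Despite its GLUT2-mediated uptake, 1.5 mM can kill non-beta cells too, whether directly or through islet collapse. Selective loss is likelier around 1 mM. That estimate comes from one laboratory, so compare vehicle, 0.5, 1.0 and 1.5 mM yourself. Include the supernatant, and leave dead cells untyped because they lose tdTomato. For each type, calculate survival as its living percentage of all cells after treatment divided by the same percentage in vehicle. You want beta-cell survival reduced and non-beta survival close to one.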